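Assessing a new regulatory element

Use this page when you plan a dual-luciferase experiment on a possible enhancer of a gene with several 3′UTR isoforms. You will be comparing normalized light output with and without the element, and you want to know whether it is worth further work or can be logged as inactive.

1. Test the native promoter, plus and minus the element, with both the SV40 and the gene's proximal polyadenylation site. For PTEN and NUDT21 promoters in MCF7 cells, SV40 can miss gains that a weak proximal site reveals. Elsewhere, this needs checking.
2. Divide the proximal fold change by the SV40 one. Values clearly exceeding one expose a masked effect. Better processing is probable, but this number cannot prove it.
3. Perturb the genomic element and measure isoforms before and after activation, since resting cells may conceal its role.
4. Log it as inactive only when all these tests are negative.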